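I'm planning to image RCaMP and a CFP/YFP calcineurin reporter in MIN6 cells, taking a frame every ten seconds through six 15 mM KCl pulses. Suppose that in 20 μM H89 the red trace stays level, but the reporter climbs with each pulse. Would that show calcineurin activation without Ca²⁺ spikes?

Best answer: You would have a downstream response keeping time with an input that you cannot see. That should raise doubts about the detection limit, because a cell's own machinery may respond to amounts too small for an instrument.

Calcineurin depends on Ca²⁺, and your only evidence against spikes would come from RCaMP, so you risk proposing a new pathway needlessly. Under these conditions RCaMP can stay flat while spikes carry on, probably because of its modest affinity (Kd around 1 μM for early versions).

Set up sister dishes with RCaMP plus YC-Nano50, which binds about twenty times more tightly. It also uses CFP and YFP, so drop the calcineurin reporter there. Run the same pulses with and without H89, making sure that both indicators respond without it. If YC-Nano50 alone rises and falls with each treated pulse, beyond any buffer-exchange artefact, report that spikes persist in parallel cells and that RCaMP misses them.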